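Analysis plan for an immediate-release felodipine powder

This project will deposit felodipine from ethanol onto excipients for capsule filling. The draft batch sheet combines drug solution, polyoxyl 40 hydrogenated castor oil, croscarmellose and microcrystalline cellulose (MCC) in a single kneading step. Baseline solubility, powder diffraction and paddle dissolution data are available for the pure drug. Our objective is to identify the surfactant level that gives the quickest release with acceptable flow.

The draft leaves MCC in contact with the drug solution as it dries. This can shift release above or below that of a dry blend and may mask any benefit from surfactant. In the case of ezetimibe, postponing MCC addition is worth roughly a factor of two in early release, which extra surfactant does not recover. Because that guidance rests on one drug and results differ by laboratory, we will establish the ranking for felodipine first.

**Preparation.** One part drug will be dissolved in minimal ethanol with 0.25, 0.5 or 0.75 parts surfactant. Each solution will be kneaded with 2.5 parts croscarmellose only, dried at 40 °C for 24 hours and sieved to 0.3–0.85 mm. Dry MCC will then be added to reach a Carr's index of about 20% or below, calculated as 100 × (tapped density − bulk density) / tapped density.

**Controls.** Each batch will have a twin of identical composition and sieve fraction, with MCC included before drying. We will also prepare a dry blend.

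**Primary analysis.** Preparations will be ranked by percentage dissolved at ten minutes, measured in triplicate. Starting conditions will be paddles at 50 rpm in pH 4.5 buffer with 0.45% sodium lauryl sulfate. We will select the route and then the surfactant level. Solubility and drug crystallinity will be descriptive only, since favorable values can accompany slow release.

**Follow-up.** Slower release at similar solubility will prompt electron microscopy for matrix-like aggregates. We will also check for raised cellulose crystallinity, using 100 × (I22.5 − I18) / I22.5, where I is the intensity at the stated 2θ angle with copper radiation. These observations cannot establish causation.

**Scope.** Changes in medium, filler, MCC level or granule size will require retesting. We will not assume proportional gains in absorption.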